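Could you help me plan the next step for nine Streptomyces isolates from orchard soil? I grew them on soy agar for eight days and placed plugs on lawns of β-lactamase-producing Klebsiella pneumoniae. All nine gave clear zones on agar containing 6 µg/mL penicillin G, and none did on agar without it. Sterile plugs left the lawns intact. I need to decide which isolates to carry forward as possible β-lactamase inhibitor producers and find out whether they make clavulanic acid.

Carry all nine forward. The 6 µg/mL plate can mislead when it is blank, probably because a weak inhibitor leaves enough active enzyme to destroy so little penicillin. Such isolates need retesting at 60 µg/mL beside a penicillin-free plate. Every one of yours already gives a penicillin-dependent zone, so you have no negatives to recover, and a higher dose would not change your selection.

Proceed with ordinary confirmation.

1. Extract eight-day agar cultures with methanol, since ethyl acetate can leave polar inhibitors behind.
2. Mix each extract with cell-free extract of the indicator, add nitrocefin, and follow the color change against a solvent control. Slower hydrolysis supports inhibition of the enzyme.
3. Prepare aqueous extracts separately, derivatize them with imidazole, and run HPLC alongside a clavulanic acid standard.

Call the isolates candidate inhibitor producers until the nitrocefin results are in. Let the chromatography decide whether clavulanic acid is present, because strains that make none can still produce zones at the dose you used.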